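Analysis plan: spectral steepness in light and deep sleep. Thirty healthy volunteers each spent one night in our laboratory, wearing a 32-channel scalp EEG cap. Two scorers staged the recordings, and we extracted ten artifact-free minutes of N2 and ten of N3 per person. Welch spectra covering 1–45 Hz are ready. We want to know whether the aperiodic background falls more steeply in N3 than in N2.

The exponent will be the primary outcome. Knee frequency would take that role in intracranial recordings, where a moving spectral bend steepens fitted lines while the knee-model exponent stays nearly level across sleep stages. Our electrodes were on the scalp, where a straight line generally describes N2 and N3 better. We will therefore fit the usual model, log10 P = b − χ·log10 f plus peaks, and inspect the residuals. We will average χ across channels for each volunteer and stage, then run a paired test and report the difference with its confidence interval.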